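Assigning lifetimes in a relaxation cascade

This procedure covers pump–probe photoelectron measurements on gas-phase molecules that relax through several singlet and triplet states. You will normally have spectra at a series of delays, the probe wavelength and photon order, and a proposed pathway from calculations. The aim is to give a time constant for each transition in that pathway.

1. Pair each state with the cation left by removing its excited electron, because ionization usually conserves the hole. Scrutinize triplets lacking low-lying singlet counterparts.
2. Subtract their energy gap, at the excited state's geometry, from the total probe energy. Near or below zero, even a slow intermediate may escape the fit.
3. Test doubtful states with extreme-ultraviolet ionization or identically pumped transient absorption, because this estimate is only suggestive. Keep solution and gas lifetimes separate.
4. Call a missing step fast only after checking accessibility and overlap, since absence alone sets no lifetime.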